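Can a fixed assay mean different things depending on what came before it? I have been reading about ranking winter cereals by the fluorescence of frozen and thawed leaves. Freshly hardened leaves predict survival poorly, while late-winter leaves do better, possibly because their membranes need natural frosts first. The general point is that a specimen's history gets measured too.

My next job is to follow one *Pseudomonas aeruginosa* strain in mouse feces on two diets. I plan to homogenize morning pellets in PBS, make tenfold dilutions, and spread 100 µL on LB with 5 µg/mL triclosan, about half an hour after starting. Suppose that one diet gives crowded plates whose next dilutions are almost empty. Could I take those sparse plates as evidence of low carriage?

My cells also have a history between source and assay, and its effects could outlast it. The buffer stands where the winter weather did, and the selective plate where the freezing test did. Frost improves that readout, but I would expect deprivation to depress mine, so I might credit the diet with clearing bacteria that are still there.

I could not trust those plates. About 30 minutes in PBS can prevent living *P. aeruginosa* from forming colonies on LB-triclosan. The cause is unknown, and the loss depends on strain and apparently on density, so counts can collapse between neighbouring dilutions. Unlike the cereal breeder, I can change the test and keep the history. I will plate the PBS dilutions on triclosan-free Vogel–Bonner minimal agar, and confirm that counts fall about tenfold at each step before comparing diets.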